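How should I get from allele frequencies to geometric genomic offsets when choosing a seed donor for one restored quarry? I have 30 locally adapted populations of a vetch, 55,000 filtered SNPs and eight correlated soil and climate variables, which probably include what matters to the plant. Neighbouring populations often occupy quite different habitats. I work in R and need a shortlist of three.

Best answer: The awkward part is learning about several entangled variables from only a few dozen observations. Any model estimating each effect with the others held constant has little to go on, because the data seldom show one changing alone.

Putting all eight into one latent factor mixed model would ask exactly that of your 30 populations. The noisy effects would probably penalize donors unequally, and your best seed could fall off the shortlist.

I would fit the variables individually and combine them afterwards. This duplicates shared signal, but that appears to be the smaller loss. Standardize X, scale the quarry to match, and choose K from a genetic principal component analysis. With frequencies in Y, run LEA's `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each variable k. Bind the results as columns of B and compute dᵀBᵀBd/55,000 for each donor-to-quarry difference d.

The method's support is simulated and concerns choosing sites, so check it for choosing donors. Take three with low offsets that also do well on squared Euclidean distance and survive leave-one-population-out refitting.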